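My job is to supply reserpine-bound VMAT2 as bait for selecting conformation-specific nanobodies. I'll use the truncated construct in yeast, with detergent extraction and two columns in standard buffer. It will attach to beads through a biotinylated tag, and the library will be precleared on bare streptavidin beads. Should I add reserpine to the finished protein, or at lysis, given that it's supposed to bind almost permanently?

Bead binders are the usual worry, but preclearing deals with those.

What bothers me more is naming a sample for something it met several steps earlier. A ligand that holds fast in a charged membrane may never load in an extract, or may leave during washing, and a selection won't tell me.

With dosing at lysis, two columns separate the drug from my bait. VMAT2 treated that way can end up empty and lumen-facing, although the reason isn't known. The bound form opens to the cytoplasm, so I could select nanobodies against the opposite state. Labs don't all find the same thing, which means testing my own batch.

Could a drug-dependent shift on the sizing column reassure me? No, because that can be VMAT2 joined to yeast cytochrome c oxidase. It establishes neither a filled site nor an oligomer.

I'll dose the finished protein, which can bind reserpine without a proton gradient: 100 µM, in molar excess, for two hours on ice. Before selecting, I'll check the bait for yeast proteins by gel and mass spectrometry, and compare dosed and undosed portions for drug by LC-MS after one sizing run.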